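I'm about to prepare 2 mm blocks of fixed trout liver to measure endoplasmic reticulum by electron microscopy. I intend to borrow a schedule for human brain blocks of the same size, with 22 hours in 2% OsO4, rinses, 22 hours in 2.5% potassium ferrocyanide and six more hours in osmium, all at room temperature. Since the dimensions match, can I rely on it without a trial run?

No. Matching the size does not validate the schedule for liver. In brain, ferrocyanide progressively removes osmium from the outside in, although that long bath followed by more osmium can still produce excellent staining. How much metal liver gives up is an open question, and uneven contrast could distort your membrane measurements. Cutting the bath to 90 minutes is no guarantee either, as that can leave gradients in thick brain tissue.

Set aside 2 mm liver pieces and vary only their ferrocyanide exposure, using 1.5, 6, 12, 18 and 24 hours. Carry them through the whole procedure, then inspect the outside and middle of each in the electron microscope.

If the middle is faint, verify that osmium penetrated and try a longer exposure. If the outside is washed out or broken, examine the second osmium step and try a shorter exposure. Change protocols if no duration satisfies both regions. Otherwise, process your main samples with a time that leaves the reticulum clear in both.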